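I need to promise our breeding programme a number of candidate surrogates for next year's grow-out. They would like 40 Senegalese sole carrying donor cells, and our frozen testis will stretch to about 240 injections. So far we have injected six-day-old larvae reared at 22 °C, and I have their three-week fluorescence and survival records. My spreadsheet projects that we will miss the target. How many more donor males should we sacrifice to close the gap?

Move your injections to the onset of metamorphosis before sacrificing any more males. At 22 °C, this comes about 10 days after hatching. Your spreadsheet assumes the uptake of early pelagic larvae, which is around one in ten at best, even though their immunity is undeveloped. Waiting four days should raise it to about one in four. Do not wait much longer, because the advantage is gone by the end of metamorphosis.

1. Follow each spawn daily as day 10 approaches. Take larvae of roughly 5.2 mm that show the first metamorphic changes, including those whose eye has begun to shift. Leave out any that have fully settled.
2. Rebuild the forecast with larvae injected = positives wanted / (survival × 0.27). Taking 0.8 as a placeholder for survival, 40 positives need 186 injections, so your 240 doses leave a margin. Your old survival figures may be pessimistic, since very young larvae suffer losses even without injection.
3. Commit only part of the stock at first. Use fragments frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose, dissociate them after thawing, and apply PKH26.
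4. Anaesthetise the recipients in 75 mg/L MS-222 in seawater for one minute. Give each about 13 nL intraperitoneally from a ground needle with an opening of 40–60 µm.
5. Grow them in replicate groups at around 20 °C. Keep same-age, uninjected siblings so that you can recognise background mortality and autofluorescence.
6. Three weeks on, calculate incorporation as fish with labelled cells in the gonadal region divided by fish examined. Work out survival separately, and put both values into the forecast.

Make your promise after that check, because the planning rate has little evidence behind it and the true optimum may lie slightly earlier or later. You may well need no extra males. Continue to call the fish candidates until they produce donor-derived gametes.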